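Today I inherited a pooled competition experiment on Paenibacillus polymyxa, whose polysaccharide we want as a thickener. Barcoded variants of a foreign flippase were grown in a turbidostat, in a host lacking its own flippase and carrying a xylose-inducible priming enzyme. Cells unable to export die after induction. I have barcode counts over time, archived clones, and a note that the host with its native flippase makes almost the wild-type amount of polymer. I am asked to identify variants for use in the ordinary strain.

My first impulse is to accept everything enriched, since the yield gap is tiny. But that gap belongs to the native flippase. I cannot use it as the extra demand on a weak variant, and deeper sequencing would still describe only induced cells. Most hits could fail under native priming control, though I have no sound basis for a percentage.

I will eliminate nonproducers, retransform the rest, and compare polymer per cell mass, colony size and shape with wild type and the host carrying its native flippase. That should flag marginal variants.

Above all, I need a strain with native priming control and an inducible native flippase elsewhere. Keeping that copy on to avoid selecting suppressors, I will put every candidate at the native flippase locus with the existing promoter and ribosome-binding site. Dilution plates with and without inducer will give colony sizes and off-to-on count ratios, judged against native and unmutated foreign controls.

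Because the spare might leak, I will delete it from passing strains and reconfirm polymer. My report will list turbidostat enrichment and native-expression rescue separately.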